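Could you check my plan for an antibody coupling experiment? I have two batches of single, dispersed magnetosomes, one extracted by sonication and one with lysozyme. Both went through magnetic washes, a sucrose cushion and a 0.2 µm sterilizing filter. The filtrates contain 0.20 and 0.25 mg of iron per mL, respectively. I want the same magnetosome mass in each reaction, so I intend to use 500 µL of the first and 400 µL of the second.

Go ahead with those volumes. Matching by iron becomes misleading when unlysed bacteria follow the magnetosomes through the washes and cushion, bringing unreleased crystals and plenty of other iron. A poorly lysed batch then looks richer than it is.

Your sterilizing filter holds back whole cells, however, and you measured iron in the filtrates. Any difference in lysis therefore cannot inflate these readings. Resuspend each stock well, then pipette 500 µL and 400 µL as planned. Each reaction will receive 100 µg of iron, a reasonable match in magnetosome mass.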